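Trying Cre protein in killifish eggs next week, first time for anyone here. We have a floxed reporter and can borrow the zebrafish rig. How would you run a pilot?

I'd inject one-cell reporter embryos with four doses of Cre, but spend the first session practising with dye. The killifish chorion is much tougher than a zebrafish's, so the rig will do, but you'll need short, stiff needles, ideally bevelled, and agarose grooves that hold the eggs snugly.

Collect eggs after an hour or two of spawning and inject about 1 nl into the cell itself. As a starting range, try 0.5, 1, 2 and 5 ng. Zebrafish need about 1 ng of TAT-Cre, far more than an mRNA dose, probably because protein isn't replenished, though killifish may differ. If your enzyme is sold in units, ask for its mass concentration, or try undiluted, 1:3 and 1:10. Dilute just before use in buffer with about 150 mM KCl and a little phenol red, spin, and keep on ice. Aim for 30 eggs per dose, plus uninjected and matched buffer controls, since glycerol can be toxic. Add a group given 25 to 50 pg of Cre mRNA as a positive control.

Remove dead eggs daily and score once the body axis has formed, expecting mosaic switching at lower doses. If these are turquoise killifish, incubate at about 28 °C to discourage diapause. Yolk can autofluoresce, so confirm by PCR across the floxed cassette.

Take forward the dose that gives the most healthy, fully switched embryos. If only the mRNA works, raise the protein dose or simply use mRNA. If neither works and PCR shows no excision, check delivery and the reporter's lox sites.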